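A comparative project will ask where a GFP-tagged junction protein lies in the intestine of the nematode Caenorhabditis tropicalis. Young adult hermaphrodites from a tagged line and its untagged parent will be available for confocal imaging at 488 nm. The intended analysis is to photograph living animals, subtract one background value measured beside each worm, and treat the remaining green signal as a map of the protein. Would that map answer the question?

A fluorescence image adds together all the light collected at each position. For a live tagged worm,

I = R + A + B,

where R is the reporter, A is the animal's own fluorescence and B is the background from the slide and detector. Subtracting a value measured beside the worm removes only B. Any fluorescent gut granules remain and can pass for protein. Their positions differ between animals, so subtracting an untagged image cannot remove them either.

The alternative is to shrink A before imaging. After a treatment,

I′ = R′ + A′ + B.

The treatment helps if A′ is much smaller than A and R′ preserves the pattern of R.

In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most visible gut autofluorescence at 488 and 561 nm. In that species, some fusions survive, others dim or become disorganized, and the gut lumen rounds from a ribbon into a tube. Whether C. tropicalis responds alike needs testing. If it does, live imaging leaves avoidable background, while unchecked heating could give a false junction pattern. Each term must therefore be examined separately.

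1. Split each line into live and fixed groups of about five worms.
2. Fix in a 1.7 ml tube without levamisole. As a first attempt, use about 1 ml of 95°C water, compare exposures from a few seconds to a minute, and cool promptly.
3. Immobilize live worms in 3 mM levamisole. Mount all groups on grooved 10% agar pads and seal with beeswax.
4. Image on one day with identical acquisition and display settings.
5. Compare the untagged groups. They have no R, so they reveal the change in A.
6. Compare the tagged groups away from granules. There A is small, so they reveal the change in R.

If background persists, try adjusting the heating and retest. If the junction pattern is lost, image live and try optical separation. If the reporter only dims but contrast improves, use fixation for location alone. If background falls and the junctions stay bright and in place, build the map from fixed animals.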